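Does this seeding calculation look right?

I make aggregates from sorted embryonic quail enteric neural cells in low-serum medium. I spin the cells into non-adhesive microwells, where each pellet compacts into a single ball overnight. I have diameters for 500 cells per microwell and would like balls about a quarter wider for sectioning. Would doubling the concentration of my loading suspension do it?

Yes, doubling is the right starting point.

Raising the concentration can give smaller aggregates when these cells rotate freely in suspension. There the number of aggregates is free to rise, possibly because many clusters start together and use up the available cells. Your cells are spun into a pellet that becomes one ball, so the number is fixed and extra cells make that ball larger.

Use ordinary volume scaling:

New diameter = old diameter × (new cell number/old cell number)^(1/3).

For a diameter 1.25 times the present one, you need 500 × 1.25³ cells, which is close to 1,000 per microwell. This assumes similar packing and incorporation.

Count viable cells once they have recovered from sorting, prepare the suspension at twice your normal concentration and load the usual volume. Keep the spin and incubation time unchanged, and make sure the microwells are wide enough for the larger balls. Measure them the next morning as you normally would, expecting an increase in width of about a quarter.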